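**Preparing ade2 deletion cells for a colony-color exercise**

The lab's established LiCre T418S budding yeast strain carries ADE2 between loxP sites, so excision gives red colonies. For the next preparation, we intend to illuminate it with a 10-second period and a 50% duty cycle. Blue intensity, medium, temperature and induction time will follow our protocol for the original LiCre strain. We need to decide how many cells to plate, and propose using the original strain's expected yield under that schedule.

Use the original strain's yield for planning. Extra screening is called for when someone puts an untested recovery mutation into a LOV2 fusion. In LiCre, both fast and slow mutations often cause pronounced dark activity, and some mutations prevent light activation. T418S, however, still switches in yeast. It falls behind the parent under sparse pulses, such as six seconds per minute, but performs like the parent when lit half the time, as it will be here.

1. Start from a white colony of the existing stock and grow it shielded from light. Excision is permanent, so the starting culture should have its cassette intact.

2. Set the controller to five seconds on and five seconds off. This gives the 50% illumination on which the yield estimate rests.

3. Keep intensity, cell density, temperature and total induction time as written in the protocol. Matching them allows the parent's expected yield to carry over. No correction for the published recovery rate of T418S is needed, since that value describes isolated LOV2.

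4. Keep the customary wrapped aliquot beside the illuminated culture. Results with these variants differ from lab to lab, and this routine control lets you check background and switching in our hands within the same run.

5. Calculate the number of viable cells to plate by dividing the number of red colonies wanted by the parent's expected recombined fraction. Spread them over enough plates to keep colonies separate and easy to score.

6. Incubate the plates away from light until color develops, then record the red fraction for the illuminated and wrapped samples. Keeping plates dark limits further switching after the timed induction.

Proceed with the T418S strain on the proposed schedule, and pour the same number of plates as for the parent.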